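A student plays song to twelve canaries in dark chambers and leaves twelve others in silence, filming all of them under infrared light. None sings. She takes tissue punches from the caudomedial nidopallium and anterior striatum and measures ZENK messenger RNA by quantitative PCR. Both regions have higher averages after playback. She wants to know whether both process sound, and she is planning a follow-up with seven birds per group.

**1. Do the averages show that both regions respond to hearing?**

No. Playback can provoke hopping even in darkness, and movement induces ZENK in several regions, including the anterior striatum. PCR cannot tell what prompted a transcript, and the absence of singing does not establish stillness.

**2. Which comparison would answer her question?**

She should compare still listeners with still controls. Someone blind to treatment and expression should count hops, steps and wing movements over the session and the hour before, set a cutoff from resting controls, and apply it to both groups. Only awake, silent birds below it qualify. Movers form a separate group, and a rise found only in them is movement-associated. She should report exclusions, because calm birds may be less responsive.

**3. How many birds does the follow-up need?**

Each group needs about 7/p, where p is the fraction that qualifies. If half stay still during playback, she needs fourteen listeners. That fraction is a rough guide from limited zebra finch evidence, so she should estimate it from her own canary footage.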